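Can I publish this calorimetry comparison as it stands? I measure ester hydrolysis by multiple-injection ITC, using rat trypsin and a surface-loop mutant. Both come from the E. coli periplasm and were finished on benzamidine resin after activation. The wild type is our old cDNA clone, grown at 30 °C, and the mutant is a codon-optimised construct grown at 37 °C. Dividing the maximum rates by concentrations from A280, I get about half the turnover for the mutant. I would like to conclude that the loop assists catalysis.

Best answer: Not yet, because you changed the codons and the growth temperature along with the loop. Those two can move the apparent kcat of a hard-to-fold protease severalfold with no amino acid change at all. The calorimeter measures the rate well, but you then divide by an absorbance that includes any impaired molecules. These may bind benzamidine well enough to survive purification.

Introduce the mutation into your cDNA clone, leaving every other codon alone. Prepare wild type at 30 °C and 37 °C, and adopt whichever gives more activity per milligram, even if it yields less. Then make several independent batches of both proteins at that temperature, with identical host, induction, activation and purification.

Titrate each batch with a burst reagent such as NPGB and use kcat = Vmax/[active sites]. The loop effect is credible if it exceeds the scatter between batches and survives remaking the pair at the other temperature.

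The evidence for this expression effect comes from one protease, so your two wild-type preparations are also a useful first check of trypsin's sensitivity.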